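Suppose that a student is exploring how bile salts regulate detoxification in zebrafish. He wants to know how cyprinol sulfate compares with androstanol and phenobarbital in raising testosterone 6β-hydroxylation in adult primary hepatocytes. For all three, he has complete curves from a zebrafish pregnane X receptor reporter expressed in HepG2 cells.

1. What can he take from those curves?

They show roughly which concentrations of each compound will induce activity.

2. Can their heights identify the strongest inducer?

They cannot. Androstanol beats phenobarbital in the reporter, yet achieves only about half its maximal hydroxylation in hepatocytes.

3. How should he place the bile salt?

He should expose hepatocytes for 48 hours, including vehicle and viability controls. Cyprinol sulfate should span its reporter range, androstanol should reach about 200 μM, and phenobarbital about 3 mM. He should then rank the three hydroxylation maxima.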